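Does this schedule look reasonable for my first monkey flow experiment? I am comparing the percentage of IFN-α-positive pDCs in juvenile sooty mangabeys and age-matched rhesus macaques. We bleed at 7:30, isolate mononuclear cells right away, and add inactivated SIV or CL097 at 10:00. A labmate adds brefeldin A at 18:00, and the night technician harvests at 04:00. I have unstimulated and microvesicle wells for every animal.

The gap between 10:00 and 18:00 is what catches my eye. Have the brefeldin A added at noon, at 10 µg/mL for both species, and leave the harvest where it is.

It feels sensible to give the response all day to build, but with this virus IFN-α transcription is well under way within two hours. By six in the evening, mangabey cells are shutting down and have exported much of their product, while rhesus cells are still making it. You would trap plenty in one species and only the tail end in the other, and could wrongly label the mangabeys nonresponders. A good CL097 result would not rule this out, since different stimuli can follow different time courses.

Keep your quick isolation. Mangabey pDCs reportedly lose much of their responsiveness when blood waits a few hours.

There is little direct evidence comparing block times, so use spare cells from one bleed to try noon, 14:00 and 18:00. If staining remains low, check IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours before calling the response deficient.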